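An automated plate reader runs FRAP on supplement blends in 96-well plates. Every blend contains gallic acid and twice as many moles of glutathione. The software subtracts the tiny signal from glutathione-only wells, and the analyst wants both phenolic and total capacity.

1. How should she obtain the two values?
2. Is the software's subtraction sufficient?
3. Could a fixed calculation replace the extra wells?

1. Mask the thiol for phenolic capacity, and use unmasked CUPRAC for an additive total. Dispense 2.5 moles of mercury(II) acetate per mole of glutathione before the FRAP reagent. Mercury is highly toxic, so the plates become hazardous waste.

2. It is not. Twofold thiol can bias a phenol's signal to roughly double, or nearly fivefold for some pairs, while scarcely responding itself.

3. Simple electron counting tends to underestimate the excess. Known factors cover few compounds, so she should compare mixed and separate wells under her own conditions.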